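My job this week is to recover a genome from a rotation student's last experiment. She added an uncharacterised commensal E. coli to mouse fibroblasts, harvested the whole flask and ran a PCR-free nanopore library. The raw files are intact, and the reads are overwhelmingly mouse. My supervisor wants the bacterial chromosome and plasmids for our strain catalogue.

Most people would discard the mouse alignments and assemble what remains. But stray mouse repeats would remain too, potentially fragmenting my assembly and putting imaginary plasmids in our catalogue. I'll therefore also insist on Dam methylation, which mice lack and I can detect without a strain reference. After 6mA basecalling, I'll assemble only unmatched reads methylated at half or more of their confidently called Dam sites, with a minimum of three calls. That threshold is tentative, so I'll check that it rejects virtually all known mouse reads and compare filtered and unfiltered assemblies.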